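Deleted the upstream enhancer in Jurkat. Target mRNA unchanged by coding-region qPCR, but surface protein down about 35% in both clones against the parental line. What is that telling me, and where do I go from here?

My first bet is clonal variation. Jurkat is a heterogeneous line, and unedited subclones can easily differ from the parental pool by 35% for a surface protein. Two clones agreeing is suggestive, but it doesn't yet tie the drop to the deletion.

The quickest test is to repeat the deletion in bulk, ideally with a different guide pair, alongside a control cutting a neutral site. Confirm efficient deletion by PCR and stain after about a week. If the pool shifts too, the effect is probably real. If editing is too inefficient, compare your clones with four to six mock-edited clones instead. Stain everything together at matched culture density, gate on live singlets, and check forward scatter and an unrelated marker such as CD45, since smaller cells often carry less protein.

The next possibility is that the mRNA really is down and qPCR missed it. A 35% drop is only about 0.6 cycles. Repeat with three or four independent cultures and two or three reference genes, taking RNA on the day you stain. Add intronic primers, with DNase treatment and a no-RT control, for a closer measure of transcription.

If the protein drop holds and total mRNA really is unchanged, look at which transcripts are being made. The deletion may have removed an alternative promoter or shifted start site usage, giving a 5′ UTR that is translated less well, which coding-region primers wouldn't reveal. Check CAGE and RNA-seq tracks over the deleted region now, as that costs nothing, then use qPCR specific to each first exon, or 5′ RACE if the starts aren't known.

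Check for annotated alternative 3′ UTRs too. Some enhancers may promote cleavage at a weak proximal polyadenylation site, so a deletion could favour the long isoform without changing total mRNA. If your gene has such isoforms, compare the ratio of long-isoform to total mRNA by qPCR in edited and control cells, both resting and stimulated if the enhancer is inducible. A longer UTR can alter translation or delivery to the surface, but often leaves protein levels unchanged, so a shift alone wouldn't establish the cause.

Should the transcripts match, compare surface staining with total staining in permeabilised cells. Normal total protein points to trafficking, while a lower total suggests reduced translation, faster turnover or shedding. At that point, measure the neighbouring genes too, because the enhancer may act on one of them and affect your protein indirectly.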